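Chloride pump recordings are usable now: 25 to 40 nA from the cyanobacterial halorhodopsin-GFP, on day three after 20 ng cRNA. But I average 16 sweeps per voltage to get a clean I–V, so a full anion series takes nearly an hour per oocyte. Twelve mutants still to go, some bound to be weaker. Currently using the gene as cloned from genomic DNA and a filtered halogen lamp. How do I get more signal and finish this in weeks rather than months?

I'd change both the light and the construct before recording more mutants. Signal-to-noise improves with the square root of sweep number, so four times the current makes one sweep as good as your sixteen.

Start with the light, since filtered halogen rarely saturates a pump. Halve the intensity with a neutral density filter, and if the current nearly halves, you are light-limited. Use a high-power LED or laser near the absorption peak, probably 530 to 550 nm for a cyanobacterial pump, through a fiber close to the oocyte. Aim for several mW/mm², and check uninjected oocytes for heating artifacts.

Meanwhile, order the gene codon-optimized for Xenopus, with a Kozak sequence, the Kir2.1 trafficking signal between pump and GFP, and the ER export signal last, in a vector with globin UTRs. A directly fused tag can reduce a pump's current, though yours may tolerate it, so include an untagged version. Compare both with your current wild type in the same oocyte batch, then have all twelve mutants synthesized in the best backbone. Inject 30 to 50 ng, incubate in the dark with 1 to 10 µM all-trans retinal, and record on days four to five.

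Shorten the protocol too. Screen anions at one voltage, and collect five-point I–Vs only where it matters. Filter steady-state currents at 20 to 50 Hz and average across the plateau. Use an agar bridge, and return to chloride at the end to check rundown. That should approach 15 minutes per oocyte, leaving heavy averaging for the weakest mutants.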